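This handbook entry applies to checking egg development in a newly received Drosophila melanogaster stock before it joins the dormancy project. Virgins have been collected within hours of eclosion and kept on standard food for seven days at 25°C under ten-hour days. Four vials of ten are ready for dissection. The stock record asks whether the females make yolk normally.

A hasty report might dismiss their yolk as a passing phase before arrest. That concern belongs to young females near 11°C, where yolk appears early, dwindles around week three and returns unprompted. These flies lived at 25°C, so one dissection suffices.

1. Dissect all forty today, because a warm week allows maturation even under short days.
2. Count females with any chamber at stage 8 or beyond, since that marks yolk deposition.
3. Report the positive fraction directly. All should have yolk, so a clear shortfall warrants checking the food, scoring and stock.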